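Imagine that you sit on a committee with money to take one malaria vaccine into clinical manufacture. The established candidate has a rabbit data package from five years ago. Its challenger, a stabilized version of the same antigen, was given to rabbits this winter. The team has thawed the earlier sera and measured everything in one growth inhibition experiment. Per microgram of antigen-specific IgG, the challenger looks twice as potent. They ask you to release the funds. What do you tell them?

Ask what would have happened if this winter's rabbits had received the established vaccine. Nobody knows, and those animals might have looked twice as good too. Potency per microgram can move two- to threefold between cohorts on an identical regimen. Measuring everything together removes assay drift, but it cannot change which animals made the antibodies. The evidence here is slim and the cause unsettled, yet the possible shift is as large as the advantage you are being asked to fund.

So call the result exploratory, and pay for a concurrent comparison first. The team should randomize one batch of rabbits among the challenger, the established vaccine on its original regimen, and negative controls. All are immunized in the same facility and period, and bled equally long after their last dose. That is the step that matters most.

How many rabbits? The confidence half-width of the log ratio is t × s × √(2/n), with Student's critical t, the between-animal standard deviation s of log EC50, and n animals per group. Keep it well below the log of an equivalence margin chosen in advance.

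At the bench, they quantify all samples together against the same tag-free antigen, converting ELISA units to mass by regression against affinity-purified specific IgG. They titrate every rabbit's purified IgG, with groups balanced across plates. Total IgG in a well, times that animal's specific fraction, gives specific IgG. A four-parameter logistic fit against log concentration then gives each animal's EC50, or they report a lower bound if inhibition never approaches half.

You decide on the concurrent geometric mean ratio and its interval, remembering that nonsignificance does not prove equivalence.

And the thawed sera? They run individually, as their own group. If they miss their original values, suspect drift or storage. If they match those but differ from the fresh comparator, suspect cohort or lot.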